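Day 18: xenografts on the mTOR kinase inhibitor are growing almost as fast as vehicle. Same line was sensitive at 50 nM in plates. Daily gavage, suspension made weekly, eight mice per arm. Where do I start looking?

Start by checking whether the drug inhibits mTOR in the tumors. My best bet is inadequate exposure, from either the suspension or the schedule, and your current mice can tell you.

Dose the treated arm with freshly made compound, then harvest four at two hours and four at 24 hours, alongside vehicle controls. Save plasma and snap-freeze tumor and liver immediately. Blot for phospho-S6, phospho-4E-BP1 Thr37/46 and phospho-AKT Ser473, with totals. Give 4E-BP1 particular weight, since S6 goes down even with partial inhibition. Also keep some week-old suspension and compare it with fresh by HPLC, sampling as you would for dosing.

If fresh drug suppresses the markers and the old preparation assays low, you have settling or degradation. Make it daily, grind it finely and stir between animals. A usual vehicle is 0.5% methylcellulose with 0.1 to 0.2% Tween 80. Recheck the dose calculation and salt correction, and test this powder lot on cells.

Suppression at two hours with full recovery by 24 suggests coverage is too brief, which is common in mice. Try twice-daily dosing, watching weight and glucose, and add an eight-hour sample. If there is little suppression even at two hours, measure drug levels. Low plasma levels call for a higher dose, a solubilizing vehicle or another route, while inhibited liver with unaffected tumor suggests poor delivery or efflux. Compare unbound concentrations with your 50 nM, since protein binding can make total levels misleading.

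If the markers stay down, the line is probably less dependent on mTOR in vivo or is bypassing it. Look for increased phospho-ERK and AKT Thr308, which would support adding a MEK or PI3K inhibitor, respectively. Acquired resistance is unlikely without an initial response.

If exposure is good but Thr308 is high, measure insulin in the saved plasma from both times, even if glucose is normal. In a mouse, mTOR inhibition can raise insulin, which may restimulate tumor PI3K. This varies with compound and model, so if insulin is high, test whether lowering it, for example with an SGLT2 inhibitor, improves the response.

Before repeating the efficacy study, confirm sustained inhibition in a pilot of three to five days. If no tolerated schedule achieves it, switch to an established compound such as sapanisertib.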